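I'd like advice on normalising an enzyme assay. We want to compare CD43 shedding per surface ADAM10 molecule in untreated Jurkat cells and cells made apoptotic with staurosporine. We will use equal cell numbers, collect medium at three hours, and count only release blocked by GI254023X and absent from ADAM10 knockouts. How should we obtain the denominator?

Most people would worry about other proteases, but your inhibitor and knockouts cover that.

The harder part is counting molecules on two unlike surfaces, since a binding reagent misses whatever is screened from it. Even lipids spotted on a membrane can escape detection after blocking, possibly because the blocker lies over them. If the apoptotic surface screens ADAM10, your denominator shrinks and activity per molecule is inflated.

That rules out using clone 11G2 alone. Its staining collapses on apoptotic T cells as ADAM10-dependent shedding rises, probably because exposed phosphatidylserine tips its epitope toward the membrane. Instead, sort intact cells by annexin V binding, label equal numbers with membrane-impermeant biotin on ice, quench, lyse and capture with streptavidin. Blot mature ADAM10 under denaturing conditions, with no-biotin and cytosolic controls. Weight those signals by each population's share of the culture to get a relative denominator.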